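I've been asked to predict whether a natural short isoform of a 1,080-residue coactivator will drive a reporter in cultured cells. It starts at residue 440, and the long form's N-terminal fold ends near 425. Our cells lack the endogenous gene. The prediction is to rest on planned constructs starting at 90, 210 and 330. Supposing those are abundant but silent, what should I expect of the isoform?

I needn't worry about endogenous protein obscuring the comparison, since these cells make none.

What bothers me is using partial losses as stand-ins for a total loss. That works only if the leftovers are harmless, and sometimes they suppress what would otherwise function. I remember that some virus-infected mice survive worse without one T cell subset than without both. That is unexplained, and I can borrow only the pattern, but it shows how such an ordering can reverse.

My three constructs would each begin with a torn piece of the fold, whereas the isoform has none of it. If that piece disables the protein, perhaps by misfolding, I would underestimate the isoform and might label a working product as inert.

So I'll say that the series can't supply the prediction. A protein missing a whole region can function even when every partial deletion is well expressed and inactive. I'll clone the isoform with its exact start, plus constructs starting near 426 and 455 to see whether the boundary matters. I'll run them with the long form and empty vector, making sure that a tenth of normal activity would stand clear of background. Then I'll plot activity against start position and repeat any upturn with independent clones.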